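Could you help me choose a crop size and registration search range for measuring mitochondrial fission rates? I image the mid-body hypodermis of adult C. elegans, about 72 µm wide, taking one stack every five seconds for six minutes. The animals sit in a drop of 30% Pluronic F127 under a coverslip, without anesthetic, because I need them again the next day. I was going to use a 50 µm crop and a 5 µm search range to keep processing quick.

Change the mount before choosing either setting. Uncompressed adults crawl and roll through this gel at around 120 µm per five seconds, so your mitochondria could leave the crop between stacks. Movement within a stack can also create apparent breaks that get scored as fission. Even 40 µm spacers leave around 24 µm per interval. Getting to 1–2 µm requires the friction that comes from squeezing adults to half their thickness or just below.

1. Calculate compression as 1 − (bead diameter / uncompressed worm diameter), aiming for 0.5–0.6. For you, 30 µm beads give 0.58. Do not drop to 15 µm, which ruptures adults.
2. Dissolve F127 at 30% w/v in cold water, add uniform 30 µm polystyrene beads, and hold it at 4°C.
3. Pick about ten worms into 10 µL of buffer on a slide. Spread cold suspension around the drop and on a coverslip.
4. Lower the coverslip gel side down and press evenly, pushing out the buffer, until it rests on a single bead layer. Finish within two minutes, then let it set near 25°C.
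5. Follow a landmark in several worms at your five-second interval. Reports from other labs are mixed, so this check matters. Jumps of tens of microns suggest that the gap is too wide. Do not substitute net burrowing speed, which can understate crawling about tenfold.
6. Set the search range above the largest shifts between stacks, and make the crop cover the drift over all six minutes. Allow for internal structures moving a few microns. Stay at mid-body, since the nose remains mobile.
7. Within ten minutes, lift the coverslip, dissolve the gel in buffer, and pipette the worms onto a plate. Compare their thrashing with that of unmounted controls.

Adults tolerate such short sessions well, but mount each slide just before use. Several hours of compression can itself fragment mitochondria, which would inflate your fission rate.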